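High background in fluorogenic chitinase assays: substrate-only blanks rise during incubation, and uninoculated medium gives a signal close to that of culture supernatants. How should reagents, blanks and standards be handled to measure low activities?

The likeliest explanation is two separate backgrounds: substrate breakdown in the blanks, and fluorescence or enzyme activity in the medium. Assuming a 4-methylumbelliferyl (4-MU) substrate, separate them by running buffer alone, substrate in buffer, medium alone, and substrate with fresh or boiled medium, each stopped at zero and at the final time. High initial signal in substrate alone means free 4-MU, while a rise means hydrolysis or contamination. Signal from medium alone is autofluorescence, and a rise abolished by boiling indicates enzyme, commonly from serum.

Make the substrate stock in dry DMSO, store single-use aliquots dark at minus 20 °C, and dilute just before use into fresh, filter-sterilised buffer at pH 5 to 6. Omit BSA unless you have tested it. Start around 20 to 50 µM substrate at 30 to 37 °C, since excess raises the blank and can inhibit chitinases. If fresh reagents still drift, change the substrate lot. Stop with sodium carbonate or glycine buffer at about pH 10.5 and read promptly at a fixed interval, because alkali also hydrolyses substrate. Use black plates, with excitation near 360 nm and emission near 450 nm.

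Yeast extract and peptone fluoresce strongly, so grow in defined, serum-free medium if possible. Otherwise, desalt the supernatants or exchange them into assay buffer with a 10 kDa spin concentrator, which also concentrates the enzyme. Treat uninoculated medium identically, and check recovery with a spike of known chitinase.

Give every sample its own boiled control, incubated alongside it, because spent medium differs from fresh. Prepare 4-MU standards, roughly 10 nM to 5 µM, in the same matrix and stop solution to correct for quenching, and keep the gain fixed. Measure triplicates at three or four times and subtract the control slope. Accept rates that are linear, scale with sample volume and exceed the blank mean by three standard deviations. If supernatants remain below that, assay washed cells too, as the activity may be wall-bound.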